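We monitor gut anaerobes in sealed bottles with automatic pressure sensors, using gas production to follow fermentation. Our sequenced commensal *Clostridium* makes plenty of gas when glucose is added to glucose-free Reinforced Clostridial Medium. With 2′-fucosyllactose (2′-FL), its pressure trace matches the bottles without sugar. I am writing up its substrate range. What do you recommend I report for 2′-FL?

Leave it unresolved until you have tried another base. Pressure, like turbidity, reports only what that broth allows, and vigorous glucose fermentation does not exclude hidden 2′-FL use. Yeast-Casitone medium can uncover it, though this is established for just one species.

Set up both media with their own sugar-free and sterile bottles, then assay 2′-FL after 48 hours. Report use if it falls while fermentation products rise above controls. Otherwise, check any GH95 fucosidase for an export signal, and the genome for a fucosyllactose transporter. GH95 with either makes a third medium worthwhile.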